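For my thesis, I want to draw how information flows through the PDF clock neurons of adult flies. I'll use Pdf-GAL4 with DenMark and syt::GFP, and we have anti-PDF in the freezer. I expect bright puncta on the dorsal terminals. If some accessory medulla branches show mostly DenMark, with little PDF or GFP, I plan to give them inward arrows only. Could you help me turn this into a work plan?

A diagram drawn that way could be missing real outward arrows. In larval CCAP neurons, midline arbors with strong DenMark and little or no syt::GFP make clear-vesicle output synapses, even while peptide-rich fibres label brightly. There, syt::GFP tracks the peptide, perhaps because it goes mainly to dense-core vesicles. PDF neurons might be different, but bright dorsal terminals won't tell you so. I would proceed as follows.

1. Cross Pdf-GAL4 separately to nsyb::GFP and syt::GFP. Dissect at the same time of day and stain both for GFP and PDF under identical conditions.

2. In each brain, compare the accessory medulla branches with the PDF-rich dorsal terminals. Mark PDF-free stretches that label with nsyb::GFP but not syt::GFP as candidate outputs. Such signal also occurs along primary neurites, plausibly as transport traffic, so it doesn't yet earn a solid arrow.

3. If both reporters are blank, write "output undetected." Even nsyb::GFP gives weak, partial labeling of the CCAP arbors that do have outputs.

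4. Examine candidates by immunogold electron microscopy. Accept clustered clear vesicles or a dense bar opposite a postsynaptic thickening, whether or not you see a T-bar. If anti-PDF fails there, express CAPA peptide and use anti-PRXamide at 1:1000, as long as you can distinguish the native CAPA projections.

5. Don't scale arrow thickness by the synapses you find. Peptide labeling picks out too few profiles in peptide-poor branches to give a count.

6. If electron microscopy won't fit your thesis schedule, try an active-zone reporter first and validate it in PDF neurons.

Use solid outward arrows for confirmed synapses and dashed ones for candidates. For the draft based on syt::GFP alone, draw the inward arrows and label those branches "output unresolved."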